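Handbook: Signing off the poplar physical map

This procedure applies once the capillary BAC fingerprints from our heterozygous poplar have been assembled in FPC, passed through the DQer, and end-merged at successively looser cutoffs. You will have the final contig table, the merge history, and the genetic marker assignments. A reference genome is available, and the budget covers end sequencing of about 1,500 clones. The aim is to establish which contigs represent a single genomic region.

The customary check is to revisit the loosest merges, but this overlooks false joins from the initial build. Those can share enough bands to survive the DQer, keeping their questionable (Q) clones.

1. Rank contigs by Q clones divided by total clones. Start above roughly 20%, or twice the map average, because persistent Q clones warn of chimerism. Discount tiny contigs with just one.

2. Add contigs with linkage conflicts, some late merges, and random low-Q contigs, since errors can occur there too.

3. Sequence clone ends along each candidate, mask repeats, and align them. To exclude misleading anchors, require unique, consistently oriented pairs within about twice the mean insert length.

4. Declare a chimera when two chromosomes each anchor at least two clones, since one clone may simply be misplaced. Look for distant clusters within chromosomes too.

5. Rebuild confirmed chimeras more strictly, but expect most to hold even at 1e-60. Split these at the anchor boundary and recheck each piece.

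6. Compare confirmation rates in the high-Q and random groups and adjust the threshold, because its support is thin and other labs report mixed results.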